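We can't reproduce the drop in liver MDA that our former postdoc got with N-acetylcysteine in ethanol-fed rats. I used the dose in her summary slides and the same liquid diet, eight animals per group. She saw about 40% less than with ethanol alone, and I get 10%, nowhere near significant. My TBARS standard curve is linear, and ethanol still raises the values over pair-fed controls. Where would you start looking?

I'd start with her notebook and raw data, looking at exactly how the NAC was given. Your ethanol effect shows that the model and assay broadly work, and slides often omit route, frequency and start date. The same dose delivers much less intact NAC orally than by injection, and prevention from day one differs from treating established injury.

Next, check the NAC itself. It oxidizes in solution, so use a new bottle and prepare and neutralize it daily. If it goes in the diet, calculate the delivered dose from intake. Check her intake records too, because if her NAC rats drank less diet, they also got less ethanol.

Then compare sample handling. A linear curve doesn't exclude oxidation during processing or interference from blood, and either can dilute a real difference. Rinse and snap freeze the same lobe, and homogenize cold with BHT and EDTA. If her livers survive at minus 80, run them blinded beside yours, comparing within each study because storage affects MDA. Seeing her effect in your hands would point to the animal work.

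Finally, compare confidence intervals. With eight per group, 40% and 10% could both reflect a true effect near 25%. Before repeating, measure glutathione and either MDA by HPLC or F2-isoprostanes in your stored livers, and power any new study for that smaller effect.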